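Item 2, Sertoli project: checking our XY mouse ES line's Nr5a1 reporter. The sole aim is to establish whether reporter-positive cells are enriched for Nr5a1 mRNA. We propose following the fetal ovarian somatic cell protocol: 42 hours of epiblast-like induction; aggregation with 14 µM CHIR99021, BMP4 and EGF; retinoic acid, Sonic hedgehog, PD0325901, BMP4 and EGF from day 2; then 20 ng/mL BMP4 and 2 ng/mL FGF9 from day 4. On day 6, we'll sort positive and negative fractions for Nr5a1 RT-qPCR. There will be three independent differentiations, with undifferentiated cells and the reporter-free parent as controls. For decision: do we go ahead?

An ovarian protocol applied to an XY line looks like a mismatch for a Sertoli project. Does it matter for this measurement? Nr5a1 is expressed in the early gonadal somatic progenitors of both sexes, and these six days of patterning aim at that shared stage. The cells need not become Sertoli cells to test the reporter. Even adrenal-like cells expressing Nr5a1 would be legitimate positives, because the claim concerns the transcript alone.

What separates the sorted fractions apart from reporter signal? They come from the same aggregates and share genotype, media, dissociation and sorting. The high CHIR99021 dose and the other factors therefore cannot act as a treatment difference between them. The fractions will probably contain different cell types, but that is how a working reporter would be expected to divide a mixed culture.

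Could cells land in the positive gate for the wrong reason? Autofluorescence is plausible in differentiated aggregates, but the reporter-free parent provides the background for gating. Moreover, merely autofluorescent cells would tend to dilute Nr5a1 enrichment, and the qPCR measures the transcript independently of brightness. Undifferentiated cells supply a baseline for induction.

Might unequal cell numbers or RNA content mislead the qPCR? Ordinary normalisation handles input, and modest variation in reference transcripts between cell types is unlikely to imitate the strong enrichment expected from a useful reporter. Reporter protein may outlast the mRNA or lag behind it, which would soften the contrast, but perfect cell-by-cell agreement is not being claimed.

The positive fraction could turn out small in this line. That is a yield risk which the first sort will reveal anyway, so a separate pilot would just repeat the experiment. Three independent differentiations will show whether the enrichment is reproducible, and adding Sertoli markers or masculinising conditions would answer a question that has not been posed.

Go ahead as proposed. Consistently higher Nr5a1 mRNA in the positive fraction would establish what this item sets out to show.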